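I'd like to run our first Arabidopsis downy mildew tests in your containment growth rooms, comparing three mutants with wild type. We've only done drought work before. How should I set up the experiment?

Start with a small seedling pilot, once the facility manager has confirmed that your isolate is covered and agreed training and waste handling.

1. Match the isolate to your background. For Col-0, Noco2 grows well and reveals increased resistance, while Emwa1 is recognised and reveals lost resistance.
2. Maintain it weekly on susceptible seedlings, since it needs living tissue, and allow two rounds to build up inoculum.
3. Sow six pots per genotype with about 30 seedlings each, randomised across trays. Include a highly susceptible control such as eds1 and a separate tray sprayed with water.
4. At 10 to 14 days old, spray until glistening with fresh spores at about 50,000 per ml of water.
5. Keep them under sealed lids at 16 to 18 °C in short days. Low humidity is the usual reason first attempts fail.
6. At day seven, weigh each pot's shoots, shake them in a known volume of water, and count spores per gram with a haemocytometer.

Treat each pot as a replicate and run three independent experiments. If the mutants differ in size, count sporangiophores per cotyledon instead, and use trypan blue to see hyphae and cell death. Raise clean seedlings elsewhere, and always visit them before the infected ones.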